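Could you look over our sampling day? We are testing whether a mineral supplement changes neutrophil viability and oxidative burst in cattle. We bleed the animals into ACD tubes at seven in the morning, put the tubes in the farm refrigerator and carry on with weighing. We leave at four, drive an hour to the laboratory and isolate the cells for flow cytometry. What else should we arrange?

Arrange a driver so that isolation starts by ten, three hours after the first bleed. Your current plan leaves the blood waiting ten hours, and neutrophils enter apoptosis even when chilled, in ACD or EDTA alike. Expect about nine in ten to be viable through three hours, about four in five at six, and a third or more to be apoptotic by twelve. Allowing an hour for travel and an hour for packing, handover and mishaps, finish bleeding by eight. The limit rests on limited evidence, so check it with paired tubes processed immediately and at three hours.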